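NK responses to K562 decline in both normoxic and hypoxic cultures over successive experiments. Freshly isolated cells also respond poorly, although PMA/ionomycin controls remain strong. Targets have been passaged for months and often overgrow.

The K562 are the likeliest problem. Fresh NK cells failing too argues against your culture conditions, and strong PMA/ionomycin responses show that the cells and staining work, although they bypass target recognition.

1. Overgrowth and prolonged passage can leave targets unhealthy or drifted. Thaw an early vial, keep it between 0.1 and 0.8 million/mL, and split the day before assays, aiming for over 90% viability.
2. Mycoplasma can alter responses. Test now and discard positive cultures.
3. Another line may have taken over. High HLA class I staining would be suspicious, and STR profiling settles it.

After a week or two of recovery, compare old and new targets against the same donor's cells. If both fail, check the effector-to-target ratio and serum lot, then try authenticated K562 from elsewhere. Bank the good stock and rethaw every six to eight weeks.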